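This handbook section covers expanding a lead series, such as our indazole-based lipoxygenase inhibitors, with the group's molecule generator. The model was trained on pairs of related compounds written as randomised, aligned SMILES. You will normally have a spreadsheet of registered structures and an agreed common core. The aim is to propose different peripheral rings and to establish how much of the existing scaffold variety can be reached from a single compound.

1. **Write the core at the start of every input.** This gives most of the benefit, apparently because the model keeps early atoms and revises late ones. Registered strings often lead with a side group. Shuffle with RenumberAtoms and export with canonical=False to obtain candidates.
2. **Verify the order.** Compare the core match with _smilesAtomOutputOrder, because a string rooted in the core can leave it immediately. Retain one per compound, with the core uninterrupted or finished earliest.
3. **Fix the opening core tokens in the decoder.** This adds modest protection. Leave variable sites open, and skip it if the core may change.
4. **Sample thousands of outputs at temperature 1.2.** Short runs miss scaffolds. Prune irreparably invalid partial strings to save effort.
5. **Calculate the share of known Bemis–Murcko scaffolds found per input.** Omit its own from both counts, so copying earns nothing, then average.
6. **Run a canonical control on a subset.** Validation is sparse, so confirm that retention and recall improve. Do not use this procedure with models trained solely on canonical SMILES, which it can worsen.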